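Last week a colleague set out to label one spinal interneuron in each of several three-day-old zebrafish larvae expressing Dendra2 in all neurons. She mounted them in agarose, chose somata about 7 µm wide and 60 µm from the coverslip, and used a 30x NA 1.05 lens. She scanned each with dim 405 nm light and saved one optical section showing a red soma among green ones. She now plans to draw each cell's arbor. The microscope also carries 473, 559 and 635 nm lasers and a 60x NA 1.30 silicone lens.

A single section cannot show that only one neuron was marked. Even dim 405 nm light converts Dendra2 above and below the focus, so these larvae probably contain additional red cells whose neurites would enter her drawings. She should check them in side view and repeat the labeling by primed conversion. Blue light briefly primes the protein and red light completes the change. The confocal can do this as it stands, without optics to separate the beams.

First, she must change both lens and mounting. At NA 1.05, even primed conversion spans more than one of her somata. The NA 1.30 lens gives about 4 µm axially at 20 µm depth, and about 8 µm at 50 µm. She should lay the larva against the coverslip and pick shallow neurons.

Next, she should measure power at the sample, setting 473 nm to 2–4 µW and 635 nm to 1–2 mW. The red should be approximately 500 times stronger. She should select the fastest scan, about 2 µs per pixel, because long dwell times widen the zone by up to a third or so.

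With the soma's center in focus, she should scan a 4–5 µm circle inside it with both lasers on at once. Several seconds to a minute is typical, with 559 nm checks between bouts. A dim cell calls for more time or another round half an hour later. Raising the blue power would bleach it.

She should then take a z-stack, reject larvae with a second red soma, and wait 2–4 hours for neurites to fill. Spare larvae will reveal the shortest exposure her final imaging can detect.

The quoted widths are from gels, and success rates and physiological effects in fish are not established. She should assess cell health before any functional work.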